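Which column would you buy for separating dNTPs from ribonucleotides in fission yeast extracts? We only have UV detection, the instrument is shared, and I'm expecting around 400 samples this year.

I'd buy a strong anion exchange column, such as Partisphere SAX, with guards, plus boronate resin to remove the ribonucleotides that otherwise swamp dNTPs. This keeps persistent ion-pair reagents out of your shared instrument.

1. Filter about 50 OD600 units of cells, extract in cold 10% TCA, and neutralize.
2. Save an aliquot for measuring ribonucleotides. Pass the rest through boronate in 50 mM ammonium carbonate, pH 8.9, with 15 mM magnesium chloride, collecting the dNTPs in the flow-through.
3. Acidify to pH 3.4 and run in about 0.35 M potassium phosphate at that pH, reading 260 nm.

Check spike recovery first, flush with water before anyone introduces organic solvent, and budget for a second column. C18 with tetrabutylammonium is a good alternative if you get a dedicated instrument.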